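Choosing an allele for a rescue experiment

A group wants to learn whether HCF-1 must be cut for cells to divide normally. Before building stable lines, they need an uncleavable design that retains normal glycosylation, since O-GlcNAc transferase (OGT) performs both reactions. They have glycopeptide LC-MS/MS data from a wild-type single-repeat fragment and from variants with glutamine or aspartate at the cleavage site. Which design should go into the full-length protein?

Neither variant is a sound choice. Replacing the cleavage-site glutamate tightens binding to OGT carrying UDP-GlcNAc and lowers upstream glycosylation, probably by trapping the enzyme. A division defect could then reflect lost cleavage, lost sugar or sequestered OGT.

Block docking instead. Keep glutamate 10 and change threonines 17, 19, 21 and 22 of the repeat to alanine. Delete the repeat in a second construct. The upstream region recruits OGT independently, so both should retain nearly normal glycosylation.

Validate these designs as fragments first. Confirm that cleavage is lost, and compare binding with UDP-GlcNAc present, since omitting it hides the tighter binding. For one upstream peptide, divide each glycoform's signal by the total for all forms, including the unmodified one. Proceed if both designs resemble the wild-type precursor and product, analyzed separately.

Then carry the docking mutations into every cleavable repeat and measure glycosylation again before scoring division. The supporting evidence is limited to overexpressed fragments, and trapping in cells is inferred, so the full-length allele needs its own check.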